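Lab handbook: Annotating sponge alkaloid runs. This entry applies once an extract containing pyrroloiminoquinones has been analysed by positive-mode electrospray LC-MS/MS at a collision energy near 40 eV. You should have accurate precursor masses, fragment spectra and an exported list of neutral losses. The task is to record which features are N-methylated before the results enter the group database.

1. Never assign N-methylation from •CH₃ or CH₄ loss, because methyl-free pyrroloiminoquinones can give both, apparently by core rearrangement.
2. Establish the class, since it determines which unmethylated parent to compare against.
3. Require an extra 14.0157 Da in the precursor and core fragments, or an N-methyl reference match, because these reflect the intact compound.
4. Consider O-methyl, S-methyl and side chains, which also add carbon.
5. Record supported calls as putative and leave others unassigned. These criteria are unvalidated, so check them with makaluvamines I (methyl-free) and A (N-methyl).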